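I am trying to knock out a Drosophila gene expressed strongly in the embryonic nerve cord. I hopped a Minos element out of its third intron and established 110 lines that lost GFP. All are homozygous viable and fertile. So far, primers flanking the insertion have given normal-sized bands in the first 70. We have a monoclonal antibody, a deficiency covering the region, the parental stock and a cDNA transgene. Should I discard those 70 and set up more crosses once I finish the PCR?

Sorting excisions by band size is standard, but it misses small lesions and anything beyond the primers. A Minos line can have a complete excision and intact exons yet make no detectable protein. Viability will not expose it if nulls are healthy. Keep the 70 and screen for protein first.

1. Check that your antibody stains wild-type nerve cords and that the signal vanishes in homozygous deficiency embryos. If it proves unreliable, return to PCR and accept that you may miss alleles.

2. Stain homozygous embryos from all 110 lines, with positive and null controls in every batch. This step matters most, and no PCR result excuses a line from it.

3. Collect unsaturated images at fixed settings. Take S as mean nerve cord intensity minus background in the same image. Residual signal is (S_line − S_null)/(S_control − S_null). Set the cutoff from variation among control embryos. Keep reproducibly low lines, and drop those with normal staining and no other sign of a lesion, saving a few as possible controls.

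4. Cross candidates to the deficiency and to an independent null if you can obtain one. Score staining and quantitative phenotypes against the corresponding heterozygotes. Keep lines that fail to complement, and test rescue with your cDNA.

5. Sequence the whole locus, including introns. Compare it with the parental chromosome and a precise excision that has normal protein and phenotype, since the reference genome cannot separate new lesions from strain polymorphisms.

6. If only a small noncoding change appears, examine its conservation across Drosophila species. Keep a genetically confirmed allele even if the change looks harmless.

This advice rests on one characterized allele, so your screen may find none. Neither rescue nor conservation proves a particular change causal, and a rearrangement could go undetected. Staining can miss inactive protein and isoforms lacking the epitope, and it cannot distinguish a null from a strong hypomorph. Confirm key results with an independent allele.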